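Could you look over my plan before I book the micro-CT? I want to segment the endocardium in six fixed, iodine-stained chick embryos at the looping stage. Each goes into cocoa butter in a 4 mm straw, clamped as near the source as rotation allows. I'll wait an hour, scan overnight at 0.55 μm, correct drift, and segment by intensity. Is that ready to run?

The part I'd think about is leaving so delicate a specimen so near the source all night. Anything beside a warm instrument keeps receiving heat for as long as the instrument runs. An initial wait lets the temperature level off, but the sample stays warm, and weak structures may slowly give way. Drift correction can put a displaced object back, but it can't restore a shape.

Your weakest structure is the one you want, since the endocardium is a single cell thick. In scans like yours it can lose signal or blur, and other thin membranes can collapse, probably because of radiant heat. Your segmentation would then show holes and folds that you might take for anatomy.

So add one step, and wrap each straw in reflective Mylar over the embryo's position. It sheds radiant heat at little cost in X-rays. The best number of layers isn't established, so begin with a few snug ones, secured outside the field of view. Recheck clearance through a whole rotation, as you have little room. After your hour's wait, compare two projections at the same angle several minutes apart, and try more layers or more distance if the specimen is moving. Keep your intensity-based segmentation, because cocoa butter gives a uniform background at this voxel size even though it is crystalline.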